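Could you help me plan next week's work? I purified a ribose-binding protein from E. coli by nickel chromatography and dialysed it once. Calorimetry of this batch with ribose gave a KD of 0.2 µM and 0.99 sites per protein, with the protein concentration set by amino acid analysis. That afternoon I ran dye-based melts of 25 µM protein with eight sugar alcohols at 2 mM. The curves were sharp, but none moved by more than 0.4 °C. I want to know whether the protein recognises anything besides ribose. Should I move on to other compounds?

Yes, move on, and use the batch you have.

A flat screen can mislead when a binding protein comes through purification still holding a metabolite from its host. Such a preparation may show no shift even with its true ligand, and it needs about four successive dialyses and a repeat of the panel before the negatives mean much. With a sugar-binding protein dialysed only once, that would normally be my first concern.

Your titration answers it. With accurate concentrations, the fitted stoichiometry estimates the fraction of available sites, and you found 0.99 where one is expected. This very batch was active and essentially empty on the day of the screen, so further dialysis has nothing useful to remove.

Here is how I would proceed.

1. Record the eight sugar alcohols as giving no detectable stabilisation at 2 mM. Keep that wording, because a melt cannot exclude every weak interaction.
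2. Assemble a panel covering the rest of the sugar class, including other pentoses, deoxy sugars and hexoses. Dissolve the compounds in the protein's buffer and check the pH.
3. Screen 25 µM protein with each compound at 1–2 mM, in replicate. Include protein alone as the baseline and ribose as the positive control.
4. Subtract the baseline melting temperature from each result, and select compounds giving about 2 °C or more.
5. Titrate those compounds and their close relatives by calorimetry. Rank them by KD, since the size of a shift is a poor guide to affinity.
6. If only ribose responds, try other compound classes, or report that it was the only ligand detected among those tested.

When you make a new batch, repeat the ribose titration, because occupancy can differ between preparations.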